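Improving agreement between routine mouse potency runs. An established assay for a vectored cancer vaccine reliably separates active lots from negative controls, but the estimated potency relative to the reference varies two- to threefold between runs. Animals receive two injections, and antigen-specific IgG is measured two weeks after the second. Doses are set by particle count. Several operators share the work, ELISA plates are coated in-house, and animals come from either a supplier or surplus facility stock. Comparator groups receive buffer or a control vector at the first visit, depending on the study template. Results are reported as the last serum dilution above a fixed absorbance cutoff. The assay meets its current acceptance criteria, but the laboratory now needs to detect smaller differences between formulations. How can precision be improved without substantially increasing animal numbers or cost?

Replace the endpoint titre first. With twofold dilutions, a one-well shift doubles the result, which could explain much of your variation. Fit four-parameter curves and interpolate against a pooled, aliquoted standard serum on every plate.

To locate the remaining variation, have each operator retest archived sera from several runs. If the differences disappear on a shared plate, the ELISA is responsible; if they persist, look at dosing and animals.

- Standardise the comparator template on buffer first. Control vector induces anti-vector immunity that buffer does not, so the two aren't interchangeable, especially if those animals later receive vaccine. With Ad5, prior exposure usually lowers IgG to the encoded antigen, making two doses look better by comparison, but occasionally raises it. Results differ between labs, so check by comparing archived sera from both templates.
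- Use one supplier, strain, sex and narrow age range, since surplus animals bring variable histories, possibly including vector exposure.
- Measure infectious titre or antigen expression alongside particle count. Keep dosing by particles, since adjusting would hide real potency losses, but use single-use reference aliquots and monitor their stability.
- Fix the coating lot, development time and bleed day, and balance operators and cages across formulations.

Spread the existing animals over three doses each of test and reference within the rising part of the response, and use parallel-line analysis on log titres. Also evaluate a pre-boost bleed, because boosting can compress differences.

Bridge the revised method against the old over several runs. If precision still falls short, compare formulations within runs and combine two or three independent estimates.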